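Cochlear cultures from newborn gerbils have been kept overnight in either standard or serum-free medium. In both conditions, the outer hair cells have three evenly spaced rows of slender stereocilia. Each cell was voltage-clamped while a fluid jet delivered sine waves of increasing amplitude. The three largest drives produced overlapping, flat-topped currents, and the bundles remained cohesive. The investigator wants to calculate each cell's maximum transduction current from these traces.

Suppose that a cell has N working channels, each passing current i. If the jet engages a fraction f of them, with open probability P(t), then

I(t) = B + fNiP(t),

where B includes all steady current. Subtracting the extremes removes B:

Peak-to-peak current = fN|i|(Pmax − Pmin).

This approaches the full current, N|i|, when f is near one and the stimulus takes the channels from closed to fully activated.

With extra, thickened or crowded rows, f may remain below one even at a plateau, and stronger drive can split the bundle. One would then insert an excitatory step between two safe bursts and examine their response ratio.

These bundles have ordinary rows that move together, so taking f as near one is reasonable. Their overlapping, flattened responses indicate that the range of open probability is exhausted. The usual calculation therefore applies.

For each saturated cycle, take the absolute difference between the excitatory and inhibitory plateaus. Average those differences within each cell, then compare the two media at the same holding potential.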